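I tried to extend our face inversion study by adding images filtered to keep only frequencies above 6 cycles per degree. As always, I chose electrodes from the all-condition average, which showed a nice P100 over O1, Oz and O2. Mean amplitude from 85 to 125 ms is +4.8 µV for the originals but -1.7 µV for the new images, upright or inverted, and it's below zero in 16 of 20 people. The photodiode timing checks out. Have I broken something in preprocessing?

Probably not. High spatial frequencies can evoke an early occipital negativity (C1 or N80), which with small, central faces can outweigh the P100 at O1 and O2 as well as Oz. Finding it in 16 of 20 people, at both orientations, fits that well. Your all-condition average hid it because the larger positive response to the originals dominated.

The pattern varies between setups, so I'd check three things:

1. Plot waveforms and scalp maps for each image type. A negativity over O1, Oz and O2, with a positive peak at PO7/PO8, supports a real response.
2. Confirm that both sets share the same reference, baseline and filters. If you high-passed the EEG above about 0.5 Hz, rerun at 0.1 Hz, since strong filtering can create opposite-polarity deflections. A normal P100 for the originals makes a pipeline error unlikely.
3. Compare mean luminance and RMS contrast between the sets. Filtering removes most of a face's contrast energy, so you'd need a contrast-matched control to attribute the difference to spatial frequency alone.

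If those hold up, report the result as mean amplitude from 85 to 125 ms, rather than as a reduced P100. Keep your planned analysis, and add one that measures every condition at PO7/PO8, provided each has a positive peak there, labelled as post hoc. The filtered P100 could be earlier or later, and smaller or larger, so use one window covering every peak before the N170. Start with 60 to 140 ms for peak finding, extending it if needed. Choose by polarity and shape rather than effect size, and collapse across upright and inverted for that selection, so that it doesn't bias your inversion test.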